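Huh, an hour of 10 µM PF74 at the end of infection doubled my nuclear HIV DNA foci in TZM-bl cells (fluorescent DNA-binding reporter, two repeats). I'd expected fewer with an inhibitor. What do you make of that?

My best bet is that PF74 exposed viral DNA that was already in the nucleus. HIV DNA can sit there inside largely intact capsids, hidden from a DNA-binding reporter. At 10 µM, PF74 displaces CPSF6 and can break those capsids open within an hour, letting the reporter in. You'd expect fewer foci if you added it early, when it blocks nuclear import and reverse transcription, but by the last hour those steps have already happened for many particles. An hour is also short for a real doubling of nuclear DNA.

The quickest test is to image the same cells live, every 5 to 10 minutes after adding PF74 or matched DMSO. Capsid opening predicts new foci appearing within the nucleus. Include a well given 10 µM nevirapine with the PF74, where the rise should persist if the DNA was already made. If live imaging is awkward, use qPCR for late reverse transcripts in nuclear fractions, which should stay roughly flat while the foci double.

The next possibility is that clusters of genomes are separating, since several capsids can gather at one nuclear speckle and PF74 can move them out. In that case you'd see existing foci split into dimmer neighbors with similar summed intensity, and the effect should shrink at a lower MOI. Less likely, the drug changes reporter background or causes aggregates. Uninfected cells given PF74 and analyzed with the same threshold will check that.

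For the third repeat, I'd add those controls and a well with PF74 from the start, which should nearly abolish the foci and confirms that the stock works. Be careful about using capsid staining as evidence of uncoating, because removing CPSF6 can expose epitopes and make nuclear capsid look brighter.

If capsid opening holds up, your untreated counts are detecting at most about half of the nuclear viral DNA at that time point, and the paired counts give you a useful minimum estimate of how much is still enclosed. Use the wells without PF74 to measure natural DNA exposure, capsid integrity and position in the nucleus.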